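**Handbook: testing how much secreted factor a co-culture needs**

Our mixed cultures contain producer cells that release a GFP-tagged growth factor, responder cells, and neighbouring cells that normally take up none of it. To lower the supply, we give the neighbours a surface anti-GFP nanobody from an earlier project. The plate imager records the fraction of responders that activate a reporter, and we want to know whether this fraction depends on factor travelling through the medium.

An unchanged response is informative only if the factor was really removed, and a nanobody that captures one tagged protein can miss another with a compatible tag.

1. Image the neighbours with and without the nanobody, correcting for autofluorescence. Accumulated factor demonstrates capture, whereas nanobody expression does not.
2. If nothing accumulates, express the factor's own receptor in the neighbours, with a separate membrane marker. Choose the isoform that binds it, because isoforms can prefer different ligands.
3. Repeat the capture check. EGL-15(5A) works this way for worm EGL-17, but that does not guarantee success in culture.
4. Compare factor uptake in sink and control responders at matched times and distances from producers, because distance itself changes uptake.
5. Only then interpret the reporter. Depletion may be partial, and little factor may suffice. The worm sink displaces only about half its target cells, and your fraction may differ.
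6. Inspect the neighbours, because an intact receptor might signal or bind other factors.

This approach is unsuitable for factors delivered only through cell contacts.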